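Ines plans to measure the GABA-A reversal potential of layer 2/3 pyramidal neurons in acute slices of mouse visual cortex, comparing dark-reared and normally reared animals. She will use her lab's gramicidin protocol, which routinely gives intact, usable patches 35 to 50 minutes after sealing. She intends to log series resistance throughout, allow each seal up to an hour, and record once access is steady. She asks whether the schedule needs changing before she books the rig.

The schedule is sound. A long wait becomes questionable in blind recordings from these neurons in living mice, using fresh, warm gramicidin at 80 μg/mL. Successful patches there reach roughly 50 MΩ within 10 minutes of sealing. Experience suggests that those still above 100 MΩ at that point will not become usable, so the default is to replace the pipette. Whether such patches would ever mature, if they were not abandoned or lost first, is unsettled.

Ines, however, works in slices, with a protocol that already delivers good patches at 35 to 50 minutes. For her, high resistance at 10 minutes is an ordinary stage on the way to a recording. The short cutoff is not established for slices, and it would throw away cells she could have used.

She should follow series resistance from the moment of sealing, let it stabilize, and reject any cell whose reversal potential shifts suddenly and lastingly toward 0 mV, the sign of rupture. She can book the rig with the full hour per seal.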